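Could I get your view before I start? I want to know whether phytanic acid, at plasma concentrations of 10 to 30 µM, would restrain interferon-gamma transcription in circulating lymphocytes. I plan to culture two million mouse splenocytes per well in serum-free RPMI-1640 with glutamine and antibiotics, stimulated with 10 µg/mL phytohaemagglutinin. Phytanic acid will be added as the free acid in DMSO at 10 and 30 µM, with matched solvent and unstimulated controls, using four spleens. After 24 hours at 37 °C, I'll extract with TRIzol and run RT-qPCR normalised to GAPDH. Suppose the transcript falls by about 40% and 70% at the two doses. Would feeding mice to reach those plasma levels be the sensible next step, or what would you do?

The thing I notice is that your medium has no albumin. Plasma contains roughly 600 µM, with several fatty acid binding sites per molecule, and much of the circulating phytanic acid is also esterified in lipoproteins. A plasma total of 10 to 30 µM therefore probably means an unbound concentration in the nanomolar range. In your wells, some will stick to cells and plastic, but the available concentration could still be a hundredfold higher or more.

Does that change the interpretation? I think it does, because uptake and membrane effects follow the unbound concentration. At your exposure, a fatty acid can disturb membranes and mitochondria, especially in lymphocytes already stressed by a day without serum. The DMSO control won't account for that, and GAPDH normalisation won't exclude the loss of activated cells. Falls of 40% and 70% could be real in the dish, yet I'd expect them to shrink greatly or disappear at the same total concentrations in plasma.

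So I wouldn't feed mice yet. I'd compare the free acid with the same doses pre-complexed to about 4% fatty-acid-free albumin, or equilibrated in a high proportion of mouse serum, each with its own carrier control. Include palmitate as a comparison, and measure viability and secreted interferon-gamma alongside the transcript. If suppression persists in healthy cells with physiological binding protein present, the feeding study becomes worth doing.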